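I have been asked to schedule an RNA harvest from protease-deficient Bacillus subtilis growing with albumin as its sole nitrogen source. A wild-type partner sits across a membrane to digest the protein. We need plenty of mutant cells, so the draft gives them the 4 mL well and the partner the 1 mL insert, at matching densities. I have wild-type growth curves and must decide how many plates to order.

I could have almost nothing to harvest. Counting cells as density times volume, mutants make up 4/(4 + 1) = 80%. They could drain enough digested protein across the membrane to stall both strains. I'll put them in the insert instead, making them 20%, which should let both grow.

That threshold isn't universal, since mixtures of other organisms sometimes catch up with or surpass pure producers. I'll therefore pilot several ratios and albumin concentrations in the new layout, tracking each until it plateaus. Those mutant growth curves will set my harvest date and plate order.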